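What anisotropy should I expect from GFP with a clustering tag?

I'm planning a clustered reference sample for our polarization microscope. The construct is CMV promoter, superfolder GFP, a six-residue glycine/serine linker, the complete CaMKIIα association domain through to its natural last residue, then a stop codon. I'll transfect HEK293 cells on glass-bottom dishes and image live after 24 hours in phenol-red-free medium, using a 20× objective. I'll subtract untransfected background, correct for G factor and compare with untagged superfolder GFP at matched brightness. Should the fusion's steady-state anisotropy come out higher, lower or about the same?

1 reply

Two effects compete here. Assembly slows tumbling, which raises anisotropy, while energy transfer between differently oriented GFPs lowers it. The first has little room to act. Free GFP has a fluorescence lifetime of roughly 2.5 nanoseconds and a rotational correlation time of tens of nanoseconds in cytoplasm, so it already retains most of its polarization. Even immobilizing it completely would add only a few hundredths.

The second effect depends on distance. The association domain assembles without the kinase domain into two stacked rings, usually totaling twelve or fourteen subunits, a little over ten nanometers across. Your six-residue linker holds a GFP close to each subunit, so neighboring chromophores should often lie near the homo-FRET Förster distance of about 4.7 nanometers. Transfer would preserve polarization if their dipoles were parallel, but a ring with flexible linkers gives them varied orientations. With several neighbors available, depolarization should comfortably outweigh the slower rotation.

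Could the cells give you something other than that assembly? Endogenous CaMKII could contribute unlabeled subunits, but CMV-driven expression in HEK293 cells should swamp it. Immature chromophores would also leave gaps, although superfolder GFP matures quickly enough that most positions should be fluorescent at 24 hours. The exposed native tail is not a recognized targeting signal, and it is normally the end of the protein anyway, so I would expect soluble, mainly cytoplasmic oligomers.

The optics are unlikely to hide the difference. High-aperture objectives mix polarizations, but a typical 20× does so modestly and affects both samples alike. Your background subtraction and G-factor correction cover the main offsets. At matched, ordinary brightness, untagged molecules remain too far apart on average for appreciable transfer, whereas spacing within each oligomer stays short however dilute the fusion is.

Expect the fusion to read clearly lower than untagged superfolder GFP. I am very confident of the direction, though less so of the size, and would build the reference exactly as you describe.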